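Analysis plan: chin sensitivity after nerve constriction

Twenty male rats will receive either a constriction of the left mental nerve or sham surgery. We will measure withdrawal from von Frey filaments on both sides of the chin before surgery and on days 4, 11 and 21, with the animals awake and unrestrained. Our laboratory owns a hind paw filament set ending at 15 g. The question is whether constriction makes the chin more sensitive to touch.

Rats investigate approaching filaments, so we will spend about 12 days training them to rear and eat biscuit continuously from our fingers, exposing the chin. Thresholds during feeding average roughly 16–32 g, so our paw set would cut off many readings. We will use 1.6, 2, 4, 8, 15, 26, 33 and 40 g, confirming the range with three baselines.

After an ethically approved overnight fast, testing will start at 8 g, stepping down after a flinch and up otherwise, for six responses around threshold per side. The threshold in grams is 10^(X + 0.20k), where X is log10 of the final force and k is Dixon's tabulated value. Sides that never respond will be assigned 40 g and flagged.

The primary outcome is each side's change from its own baseline, compared with shams. The uninjured threshold can roughly double after constriction, making an unchanged injured side look tender. We will therefore claim hypersensitivity only if the injured threshold itself falls. Evidence for this drift is limited, so we will plot both sides separately to check.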